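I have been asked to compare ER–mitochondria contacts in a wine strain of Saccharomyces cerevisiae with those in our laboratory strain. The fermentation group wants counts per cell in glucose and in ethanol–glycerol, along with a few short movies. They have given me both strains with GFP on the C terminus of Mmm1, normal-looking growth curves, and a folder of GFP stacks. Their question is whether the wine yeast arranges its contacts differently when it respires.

What would convince me that a green dot is a contact? I need to see a mitochondrion beside it. Mmm1 is an ER protein, and with a C-terminal tag it makes clusters lacking both mitochondria and other ERMES subunits in around a quarter of cells. Growth curves and mean counts can look fine regardless. That frequency has thin support, confined to W303, so I must measure it in both strains. Otherwise I might mistake a difference in stray clusters for a difference in contacts.

My main job is therefore to put a C-terminal tag on Mdm12 at its native locus in each background, together with a mitochondrial matrix marker. I will image entire cells in 0.2–0.3 µm steps and inspect slices, since projections can superimpose separate objects. Dots at the mitochondrial edge count. To decide how close is close enough, I can use the distances of dots carrying two labelled subunits.

The existing strains remain usable if I add the matrix marker, ideally label a partner too, and accept only associated dots. I will record what share of dots I discard and what share of cells contain them. The old folder can only be described as Mmm1 foci.

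In the movies, association must hold from start to finish, with dots travelling alongside mitochondria at around 0.4 µm per minute. I will accept an appearance after one minute of persistence, and a merger or split only if each state lasts a minute and the event is visible in one plane. Short tracks give minimum lifetimes.

My rough guides are five to six dots in glucose and nine in ethanol–glycerol. If the wine strain has fewer, I will examine mitochondrial shape, dot brightness and Mdm12 abundance, because the same protein could occupy fewer sites. My conclusions will cover ERMES alone and will not establish membrane bridging or lipid transfer.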